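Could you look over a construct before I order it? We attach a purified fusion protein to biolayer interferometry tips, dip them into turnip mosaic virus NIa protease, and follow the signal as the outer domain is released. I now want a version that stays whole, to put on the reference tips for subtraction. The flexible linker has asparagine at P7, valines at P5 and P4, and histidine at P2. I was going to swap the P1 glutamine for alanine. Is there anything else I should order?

Order a version with alanine at both P2 and P1 as well, and treat it as your leading candidate. Your single mutant may still shed its outer domain, and subtracting that trace would make the enzyme look slower than it is.

You can see why on paper. List the mutant residues from P8 to P3′, then try placing the cut one or two residues to either side. Mark any placement with valine at P4 and alanine, serine, glycine or threonine at P1′. Don't insist on glutamine at P1, because this enzyme occasionally accepts something else.

Moving one residue upstream puts your P5 valine at P4, your histidine at P1 and your new alanine at P1′. It also puts asparagine at P6, where it is favored. If your original P3 is basic, that adds suspicion, since it becomes P2. The mutation could thus destroy one site while creating another. Replacing the histidine too takes away the P1 residue of that second site. Repeat the exercise on the double mutant to make sure no additional placement appears.

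Next, make all three proteins with a tag at each end. Digest them side by side in solution with active and inactive protease, using the highest enzyme concentration and longest exposure you plan for the tips. Blot for both tags, with separately expressed fragments as markers. Choose a reference that gives no fragments, because plenty of intact protein can remain during slow cleavage.

If the single mutant is cut, send the products for mass spectrometry or terminal sequencing. Neither your instrument nor a gel will distinguish cuts one residue apart.

Please don't skip the digest. This advice rests on one protein expressed in leaves, and the upstream cut has not been mapped. If you switch to tobacco etch virus protease, redo the scan using that enzyme's preferences.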